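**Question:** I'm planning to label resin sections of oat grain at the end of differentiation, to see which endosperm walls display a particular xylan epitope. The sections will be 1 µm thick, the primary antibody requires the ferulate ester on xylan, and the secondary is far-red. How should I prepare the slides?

**Best answer:** A single probe across unlike tissues brings masking to mind, because covered sites read low. Amyloid fibrils formed with an amphipol polymer can largely escape their dye, possibly through coating. Similarly, the backbone antibody LM11 misses three to four layers below the oat aleurone even after arabinofuranosidase. Urea followed by NaOH reveals them, probably by removing acetyl esters.

That approach depends on the esters being separate from what you want to detect. Your antibody requires one. Alkali cleaves ferulate esters too, so it would erase your target, and ordinary staining without it is the right method.

Block with 1% BSA in PBS for 30 minutes, apply your antibodies with the usual controls, and report where the feruloylated epitope is detected.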